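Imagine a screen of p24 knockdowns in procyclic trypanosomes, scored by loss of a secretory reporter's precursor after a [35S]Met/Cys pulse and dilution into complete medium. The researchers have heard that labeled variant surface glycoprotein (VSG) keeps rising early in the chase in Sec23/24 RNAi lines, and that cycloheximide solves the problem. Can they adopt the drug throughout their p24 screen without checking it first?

No, and the balance for labeled precursor P shows why:

dP/dt = I(t) − kP.

Here I is the input of newly labeled precursor and k is the transport constant. The apparent loss constant is therefore k − I/P, so any input makes transport look slow.

In VSG-expressing procyclic Sec23/24 RNAi lines, the signal rises for some 30 minutes after dilution, with continuing translation the chief suspect. Cycloheximide at the start of the chase unmasks the loss there. But dilution can suffice in other procyclic lines, and halting translation could change k itself.

Both terms need testing. Divide a single pulse into plain dilution, dilution with cycloheximide (typically 10–100 µg/mL), and washout into excess unlabeled Met/Cys. To detect input, measure TCA-precipitable counts and reporter summed over cells and medium at 0, 10, 20, 30 and 60 minutes. To detect changes in k, compare the later slopes.

Screen with plain dilution if nothing increases. Should there be a rise, give controls and knockdowns alike a treatment that abolishes it and preserves the later slope.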